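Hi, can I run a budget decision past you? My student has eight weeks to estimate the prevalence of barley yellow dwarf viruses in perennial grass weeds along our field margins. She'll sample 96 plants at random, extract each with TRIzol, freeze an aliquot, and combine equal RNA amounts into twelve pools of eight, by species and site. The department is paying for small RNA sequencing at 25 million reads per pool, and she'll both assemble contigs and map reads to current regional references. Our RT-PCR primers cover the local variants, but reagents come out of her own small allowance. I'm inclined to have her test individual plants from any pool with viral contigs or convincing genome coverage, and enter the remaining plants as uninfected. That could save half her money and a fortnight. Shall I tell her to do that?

The saving depends on a negative pool really meaning eight uninfected plants, so let's see how that could fail. Divergent strains are a small worry, because we have current regional references as well as assembly. TRIzol retains small RNAs, and random sampling avoids favouring plants with symptoms. Stray reads could make a pool look positive, but individual testing would correct that. Nothing in the plan corrects a false negative.

Are 25 million reads enough to rule one out? They usually would be for a virus replicating throughout the leaf and provoking strong silencing, which is where small RNA diagnosis works best. But we are counting fragments made by the plant's defence, and their abundance depends on both host and virus. Barley yellow dwarf viruses are confined to the phloem, and perennial grasses can carry them at low titre with few symptoms. We would then dilute a lone infected plant eightfold. It might leave only a few scattered reads, giving neither contigs nor convincing coverage, and better references cannot recover reads that aren't there.

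We don't know that this will happen in your grasses. If it did, though, every error would lower the prevalence estimate, and because we pool by species and site, we could mistake poor detection in one grass for a real difference between hosts. Retesting only the positive pools would never show us the problem.

Must we then test all 96 plants? Probably not. RT-PCR amplifies the viral RNA directly, your primers cover the local variants, and it normally tolerates an eightfold dilution. Screening the pools takes just twelve reactions per primer set, plus controls, and she can do it while the sequencing is away. We keep the saving wherever pools really are negative.

So I wouldn't give her that rule, and I'm fairly confident the small extra cost is justified. Have her run RT-PCR on all twelve pools and test the frozen individual aliquots from any pool positive by either method. She should include a weakly positive grass extract diluted with seven parts of negative RNA, and provided that amplifies, she can record plants from pools negative by both methods as virus not detected.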